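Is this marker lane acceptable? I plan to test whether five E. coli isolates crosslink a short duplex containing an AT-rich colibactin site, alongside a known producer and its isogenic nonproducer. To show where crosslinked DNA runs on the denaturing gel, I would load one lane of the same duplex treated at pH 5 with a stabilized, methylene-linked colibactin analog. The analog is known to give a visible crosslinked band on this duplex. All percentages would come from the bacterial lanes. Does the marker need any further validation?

Your marker is fine as it is.

An analog needs checking when you use its choice of sites to say something about the natural product. The mostly cyclized, methylene-linked one at pH 5 robustly crosslinks GC-centered sites that bacterial colibactin at pH 7.4 essentially ignores. Someone using it to define colibactin's motif would have to compare both agents on accepted and rejected sites first.

You are only using it to make a crosslinked version of a duplex it is already known to crosslink. That lane shows roughly where the joined strands migrate, and how the analog would rank other sites has no bearing on it. Your evidence about the isolates comes from the bacterial lanes.

Here is a workable way to run the experiment.

1. Grow the five isolates, the producer and the nonproducer to an OD600 of 0.4–0.5.
2. Add 60 μL of each culture to 2 μg of duplex in 140 μL of DMEM-HEPES at pH 7.4. Include a tube without bacteria.
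3. Incubate for 5 hours at 37 °C, remove the cells and recover the DNA. Avoid prolonged heating, since colibactin adducts are heat-labile.
4. Run the samples on the denaturing gel beside your marker and untreated duplex.
5. For each bacterial lane, calculate percent crosslinking as 100 × crosslinked intensity / (crosslinked + uncrosslinked intensity).
6. Confirm that the known producer gives the slower band and the nonproducer does not, then repeat with independent cultures.

Score an isolate as positive if it reproducibly gives that band above the nonproducer background. Describe the others as giving no detectable crosslinks, because an absent band does not exclude adducts on a single strand.

Keep the marker lane and run the isolates as planned, with no extra site comparison.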